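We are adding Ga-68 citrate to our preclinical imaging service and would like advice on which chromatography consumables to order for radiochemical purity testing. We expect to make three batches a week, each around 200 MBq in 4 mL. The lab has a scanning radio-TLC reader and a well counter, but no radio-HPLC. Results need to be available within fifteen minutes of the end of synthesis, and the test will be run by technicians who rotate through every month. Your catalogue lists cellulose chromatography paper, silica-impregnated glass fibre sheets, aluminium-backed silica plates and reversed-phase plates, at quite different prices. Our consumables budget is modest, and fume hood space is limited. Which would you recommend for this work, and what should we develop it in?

Order the silica-impregnated glass fibre sheets (iTLC-SG) and develop them in 1.36 g sodium acetate trihydrate and 0.58 mL glacial acetic acid per 100 mL water. Free and colloidal gallium stay near the origin while citrate migrates, and development plus scanning should fit within fifteen minutes. A parallel strip in acid-citrate-dextrose solution A leaves only colloid at the origin.

Cut 1 by 10 cm strips to keep costs down, store them with desiccant, and spot 1 to 2 µL. A capped tube holding a few millilitres needs very little space. Confirm the separation with plain and neutralised eluate, repeating this as each new technician's training run. If it fails, try 9:1 methanol and glacial acetic acid.

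Paper is cheaper but slower, and in aqueous acetate some free gallium can run with the product, overstating purity. This varies between labs, so if cost dominates, first check that eluate leaves nothing in the product region. You don't need the aluminium-backed or reversed-phase plates. If the scanner fails, cut the strips and use your well counter, watching for dead time.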